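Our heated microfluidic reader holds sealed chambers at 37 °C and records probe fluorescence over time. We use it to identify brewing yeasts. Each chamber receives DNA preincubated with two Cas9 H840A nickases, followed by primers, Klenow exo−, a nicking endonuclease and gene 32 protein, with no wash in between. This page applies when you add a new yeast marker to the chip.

1. Mark each protospacer's inner boundary. Cas9 remains in the chamber and is thought to stop incoming Klenow there.
2. After the nicking tail, give each primer about 16 flap-binding bases. These need little optimization and cannot pair with first-round strands.
3. Add 3′ bases past the boundary until they alone have a predicted melting temperature above 50 °C. They must hold the shortened strand despite gene 32 protein, which whole-primer scores cannot guarantee.
4. Try several extension lengths on the chip, because this threshold is empirical.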